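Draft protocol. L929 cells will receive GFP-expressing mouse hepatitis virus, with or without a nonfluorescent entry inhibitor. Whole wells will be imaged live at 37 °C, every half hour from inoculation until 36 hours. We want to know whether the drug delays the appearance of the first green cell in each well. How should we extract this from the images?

Comments. Compound fluorescence often troubles such assays, but this inhibitor has none. You will, however, be following damaged cells by a marker, and those most affected can slip out of view, much as some mutant microglia lose the surface protein used to select them. That matters when an answer requires the marker to persist. In this infection, dying syncytia lose GFP, so a late count mistakes them for uninfected cells.

Your last frames may well contain such syncytia. But you want only the first appearance of green, and later fading cannot change a frame already recorded. Ordinary GFP thresholding will do.

1. Set one threshold from uninfected wells.
2. Record the first frame with a cell-sized object above it.
3. Compare onset times between groups, treating wells that never turn green as censored at 36 hours.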